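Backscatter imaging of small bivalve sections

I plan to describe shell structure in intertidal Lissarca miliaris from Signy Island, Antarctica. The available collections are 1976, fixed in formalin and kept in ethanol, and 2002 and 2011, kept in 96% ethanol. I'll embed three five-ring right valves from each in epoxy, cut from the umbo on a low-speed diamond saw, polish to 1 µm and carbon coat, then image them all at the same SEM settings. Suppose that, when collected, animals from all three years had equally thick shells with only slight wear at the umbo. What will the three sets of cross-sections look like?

I'm starting from shells that were alike at collection, so any systematic difference would have to arise in the jar or during preparation. Backscatter contrast mainly follows mean atomic number, which makes carbonate bright against epoxy and shows lost mineral as dark space.

My first thought is that the 1976 shells could have dissolved in formalin, which can become acidic as formaldehyde oxidises to formic acid. Small, thin valves would suffer from prolonged storage in an unbuffered solution. These were transferred to ethanol, though, and nothing given suggests a long acidic soak. To mimic substantial erosion, fixation would have to remove tens of micrometres from a wall that I roughly estimate at a hundred or a few hundred micrometres thick. Ordinary fixation, with the periostracum covering most of the exterior and the carbonate itself neutralising acid, is more likely to leave no visible change or a superficial etch.

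I also wonder about the decades in ethanol. Calcium carbonate is barely soluble in concentrated ethanol, so appreciable loss would need diluted or acidified fluid. That can happen in neglected jars, but storage time alone gives me little reason to expect thinning. Dehydration may lift the periostracum or open fine cracks, but that could affect all three collections and would look different from missing shell.

I therefore expect the three sets to look essentially alike: bright, continuous shell of comparable thickness, with the same layering, similar growth lines and slight wear at the umbo. The 1976 valves might have a faintly roughened surface, but I would not expect deep pits or a trend in thickness with year. I'd check the inner surface, which has no periostracum and was protected by the mantle in life, because etching there would be the clearest sign of preservation damage.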